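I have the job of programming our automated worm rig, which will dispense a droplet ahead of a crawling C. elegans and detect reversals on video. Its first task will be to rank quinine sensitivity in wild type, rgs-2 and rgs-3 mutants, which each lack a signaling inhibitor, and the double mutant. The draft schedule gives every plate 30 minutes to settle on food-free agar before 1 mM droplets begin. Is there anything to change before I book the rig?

That settling period is also time off food, which matters for these strains. In hand-delivered drop tests, each single mutant responds weakly to 10 mM quinine at 10 minutes. By 30 it responds normally to that dose and excessively to 1 mM. The double needs around 45 minutes to become equally hypersensitive and around 60 to handle the strong dose normally.

I can't assume identical timing on our rig, but a similar lag would rank the double below both singles, and I would think the mutations cancel. Precise automation would just repeat that impression.

So the software clock must start when well-fed young adults leave the bacteria. I'll schedule separate plates for 10, 30, 45 and 60 minutes, at both 1 and 10 mM, with wild type at every point and buffer droplets as a control. A response will mean reversal within four seconds of contact. Each condition needs at least 40 previously untested animals spread over three days.

That is roughly eight times the draft workload, and it captures both the early defect and the later hypersensitivity. I'll book the rig for the whole series.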